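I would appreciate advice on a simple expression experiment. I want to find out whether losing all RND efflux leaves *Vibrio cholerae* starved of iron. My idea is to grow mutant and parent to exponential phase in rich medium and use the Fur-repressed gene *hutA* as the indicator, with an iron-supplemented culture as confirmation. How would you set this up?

Measure *irgA*, *tonB1* and *vibF* alongside *hutA*, with dipyridyl as a positive control. Under your conditions, *hutA* rises through the envelope stress regulator CpxR while those other Fur targets show no clear change, so it cannot establish starvation alone. Test any elevated gene in the parent, the mutant and a *cpxR* deletion of each. Supplementation also switches Cpx off, making a fall in *hutA* likely under either interpretation. If the whole set rises, pursue iron limitation. If only *hutA* rises and it requires *cpxR*, report Cpx-dependent expression and choose another indicator.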